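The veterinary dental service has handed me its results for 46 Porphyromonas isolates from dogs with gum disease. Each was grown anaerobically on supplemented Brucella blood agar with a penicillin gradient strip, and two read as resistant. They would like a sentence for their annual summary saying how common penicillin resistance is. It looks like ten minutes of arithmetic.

Before I write "uncommon," I need to question the 44 susceptible readings. In fastidious anaerobes, strips can put penicillin's minimum inhibitory concentration too low, hiding perhaps half the resistance, although that size is poorly established. Rechecking the two resistant isolates would uncover none of it. I'll have the susceptible ones retested by agar dilution too, apply the same breakpoint, and report that rate. Until then, my sentence is: "Two of 46 were resistant by strip, a probable underestimate because strips can miss resistance and the susceptible results are unconfirmed."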